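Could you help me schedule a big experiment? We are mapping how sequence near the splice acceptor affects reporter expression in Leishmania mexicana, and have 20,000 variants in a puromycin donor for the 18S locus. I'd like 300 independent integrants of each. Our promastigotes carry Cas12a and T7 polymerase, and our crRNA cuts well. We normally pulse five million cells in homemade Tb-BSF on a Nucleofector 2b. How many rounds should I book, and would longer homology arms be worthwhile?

Each independent integrant comes from a cell that takes up DNA, survives the pulse and repairs its locus with the donor. Cutting raises the yield about 25-fold, and the Lonza Basic Parasite Nucleofector kit raises it roughly 20-fold again over Tb-BSF. Your routine would give about 3,000 integrants per cuvette, so you would need some 2,000 cuvettes. A densely loaded kit cuvette should give about a million. Longer arms are unlikely to help once the site is cut.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). Here, 20,000 × 300 ÷ (10⁸ × 0.01) gives six. Order twelve to allow for a pilot and shortfalls.
2. Per cuvette, combine 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water, and heat-sterilize it.
3. Harvest 10⁸ cells per cuvette, which is 20 mL at 5×10⁶/mL. Wash once in Tb-BSF and resuspend in 100 µL of kit reagent.
4. Add the DNA and pulse the 120 µL once with X-001 in the kit's own cuvette. Keep reagent, cuvette and volume together, because nobody has established which matters most.
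5. Transfer each load into 20–50 mL of medium. After six hours, add puromycin to 40 µg/mL, keeping the drug that maintains Cas12a.
6. Before appreciable growth, plate limiting dilutions under selection. Efficiency equals −ln(fraction of empty wells) ÷ input cells per well. Do this first for a single pilot cuvette, recalculate step 1, and measure again on the real pool.
7. Subculture at 10⁷/mL, always transferring more than six million viable transfectants.
8. Sequence the pool alongside the plasmid library to check representation.

Do keep the pilot, as the evidence for the kit's advantage comes from just one laboratory. If your rate turns out to be 0.5%, for example, you will need twelve cuvettes for the pool itself.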